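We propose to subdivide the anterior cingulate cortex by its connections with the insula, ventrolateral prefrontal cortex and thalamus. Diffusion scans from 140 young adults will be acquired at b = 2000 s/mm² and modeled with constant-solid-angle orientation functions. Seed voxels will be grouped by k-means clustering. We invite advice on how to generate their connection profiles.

Two of these targets are reached by small pathways that cut across large ones. A method that follows the strongest local signal tends to erase such pathways. Here, anterior–posterior bundles in deep frontal white matter will capture streamlines bound for the insula and ventrolateral cortex, so a subdivision defined by those connections could disappear into its neighbors.

I recommend an unmodified run first. If lateral streamlines are sparse and front-to-back orientations prevail, align the cohort and compute the standard deviation across participants for every voxel and direction in the crossing white matter. Divide each person's amplitudes there by those values, then repeat anatomically constrained probabilistic tracking with identical settings. Check the routes against tracer anatomy and cluster both sets of profiles. Please retain the proposed orientation model, since this correction is untested with multi-tissue deconvolution.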